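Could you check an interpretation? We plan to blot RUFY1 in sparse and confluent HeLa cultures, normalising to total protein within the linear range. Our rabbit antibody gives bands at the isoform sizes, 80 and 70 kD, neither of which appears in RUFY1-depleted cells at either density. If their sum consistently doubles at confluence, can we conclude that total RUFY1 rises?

Many would ask whether crowding alters your housekeeping protein, but total-protein normalisation avoids that issue. The more interesting step is adding bands whose sizes fit your target, since unrelated signals at an expected position tend to be counted as the real thing. In hearing research, a 40 Hz brain response can measure larger when the timing between the ears keeps switching, possibly because a second response contributes at that frequency.

For that to mislead you, a band would have to come from something other than RUFY1. This happens in HeLa with Santa Cruz sc-398740, whose 70 kD band survives knockdown and dampens fold changes, leaving only the 80 kD long isoform measurable.

Both of your antibody's bands disappear with RUFY1, however. Sum them, normalise as planned, and report a reproducible increase as a rise in total RUFY1.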